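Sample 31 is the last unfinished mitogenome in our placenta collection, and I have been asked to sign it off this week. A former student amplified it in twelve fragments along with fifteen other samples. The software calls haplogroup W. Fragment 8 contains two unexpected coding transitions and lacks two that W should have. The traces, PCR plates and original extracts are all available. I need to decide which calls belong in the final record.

A quick sign-off could put someone else's genome under this number, even after a successful repeat of fragment 8. Without recombination, a local change of lineage suggests a mix-up. The outlier is generally at fault, but it might be all we have of sample 31. My plan has to test both possibilities.

1. I will list differences from the reference, confirm the best-fitting lineage, and record extra and absent variants.

2. I will seek another lineage explaining the discrepancies, including among our own samples, and see whether the switch follows fragment boundaries.

3. I will score conflicts against each lineage, omitting private variants. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. The smaller total is the score. From 3 it merits investigation, and 6 strongly suggests a mosaic. Mine could reach 8. These cutoffs have limited testing, so the bench must decide. Low scores can miss short fragments, close relatives or poorly known lineages.

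4. Most importantly, I will re-amplify both sides from the original extract, since the plates would preserve any swap. That means all of fragment 8 with its overlaps, and at least one W fragment at distinguishing sites. Given enough DNA, I will check all twelve.

5. I will classify the new fragments independently. If 8 joins a reconfirmed W majority, I replace the entire fragment. If 8 stands and the majority changes, I resequence everything. If both reproduce within one lineage, I accept private variants. If two lineages remain, I pursue contamination or nuclear copies.

6. Finally, I will verify expected markers and raw reads across overlaps, without patching single bases, which could hide a larger exchange. I will search the batch for the donor, including near-identical genomes, and check it for a reciprocal swap.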